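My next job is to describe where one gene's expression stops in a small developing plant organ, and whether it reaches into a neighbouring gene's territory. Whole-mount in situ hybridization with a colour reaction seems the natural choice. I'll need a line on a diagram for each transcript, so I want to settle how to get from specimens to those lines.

I should hybridize one size-matched batch and divide it among ordinary colour development, longer development and tyramide fluorescence with clearing and confocal imaging, giving each a sense control. Simply tracing the stain could understate the overlap. In *Callitriche japonica* leaf primordia, SPCH stains only basally but also appears apically by fluorescence, though my gene may behave differently. If the boundaries agree, I'll keep ordinary staining. If longer development cleanly recovers the same extra cells, it may do. If only fluorescence finds them, I'll draw my lines from fluorescence.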